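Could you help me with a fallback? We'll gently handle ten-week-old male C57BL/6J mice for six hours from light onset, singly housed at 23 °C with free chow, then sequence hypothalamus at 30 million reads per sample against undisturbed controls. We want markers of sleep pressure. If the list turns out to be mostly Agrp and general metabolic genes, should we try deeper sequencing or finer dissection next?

Both would sharpen the measurement, but consider what is being compared. Your treatment may change two things together, and your tissue listens to both. When two causes always arrive in the same animals, added precision only describes their sum more exactly.

Your second cause would be an energy shortfall. Mice like yours can eat no more than sleepers and drop about 5% of their weight. How much that shapes hypothalamic expression is untested, but you could end up publishing hunger genes as sleep markers.

Findings vary between laboratories, and intake can even double, so your next step is to find out whether sleep loss and energy balance are tangled in your room. Weigh the chow, crumbs included, and weigh each mouse at collection time on two baseline days and after handling. Extra eating calls for matched intake or no food in either group, and doesn't rule out a deficit. Weight loss calls for more than pair-feeding, because equal meals leave unequal costs. In that case, add undisturbed mice with chow removed for the same six hours. Pilot the fast to match the loss, confirm that they sleep, and harvest all three groups at one circadian time without refeeding. This control still needs validation, but genes that separate the handled mice from both other groups are the ones to pursue.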